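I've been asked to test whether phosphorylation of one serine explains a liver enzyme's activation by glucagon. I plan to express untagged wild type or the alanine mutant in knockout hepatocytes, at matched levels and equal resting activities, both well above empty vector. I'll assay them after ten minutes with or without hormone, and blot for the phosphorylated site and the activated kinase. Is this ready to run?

The obvious worry is that native enzyme will hide the mutant's behaviour, but knockout cells have none.

What makes me pause is that I'm trusting a single edit to do a single thing. Parts of a protein often serve several functions, and any extra damage gets blamed on the function one meant to remove. That is the danger at Ser-505 of phospholipase D1, where alanine reportedly abolishes basal activity and glutamine preserves it. With an uncharacterised site, I would build both and choose by basal activity.

But that trap needs a mutant that is defective before stimulation, and mine matches wild type at the same expression. Alanine already meets the selection rule, so I'll run the plan as written. If glucagon activates the kinase in both cultures but phosphorylates and stimulates only the wild-type enzyme, I'll take that as support for the hypothesis.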